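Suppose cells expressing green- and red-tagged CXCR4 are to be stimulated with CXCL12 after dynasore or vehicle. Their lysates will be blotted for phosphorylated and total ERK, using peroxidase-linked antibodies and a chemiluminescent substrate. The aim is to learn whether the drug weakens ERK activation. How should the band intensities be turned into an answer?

Write the recorded light as S = kP + B + F, where P is target abundance, k is sensitivity, B is ordinary background and F is added fluorescence.

In illuminated fixed, mounted cells, dynasore treatment contributes an F that shortens the apparent donor lifetime and mimics FRET. Chemiluminescence uses no excitation light, so here F = 0.

Assuming exposures within the linear range, S − B is therefore proportional to P. Subtract background, divide phosphorylated by total ERK, and compare dynasore with vehicle as usual. Read a lower ratio as weaker activation.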